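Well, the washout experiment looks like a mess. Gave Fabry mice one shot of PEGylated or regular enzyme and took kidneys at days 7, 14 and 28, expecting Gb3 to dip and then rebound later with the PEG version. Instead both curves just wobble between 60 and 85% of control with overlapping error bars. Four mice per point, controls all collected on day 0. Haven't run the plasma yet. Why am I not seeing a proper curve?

If you are plotting total Gb3, a resistant pool is probably flattening both curves. Mouse kidney contains mono- and di-hydroxylated Gb3 that barely responds to regular enzyme. Sum each class per mouse, reacquiring if needed, compare enzymes on non-hydroxylated Gb3, and report the others separately as remaining storage. Check that they stay near control levels, since the PEG version may differ. If you already measure only non-hydroxylated species, this isn't the cause.

You are also trying to resolve a small, slow response with too few mice. Much of a single dose goes to liver and some renal cells are hard to reach, though residual total Gb3 alone doesn't prove poor delivery. Kidney also refills slowly, so a shallow plateau from day 7 to 28 is plausible. With four mice and, say, 20% variation between animals, each mean has a 95% confidence interval of roughly 30% of its value either way, enough to cover your whole wobble.

The day 0 controls are the next problem. Untreated mice keep accumulating Gb3, so an early baseline can understate later reductions. Sex and age imbalances add to this, especially as males have much more kidney Gb3. Plot individual animals by sex, age and extraction batch, and mark any doubtful injections.

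Sampling or assay variation could supply the rest, since cortex and medulla differ. Re-extract a few high and low homogenates together with a pooled QC. If the values move, rerun the set in one randomised batch, and compare normalisation by protein and wet weight. If they hold, the variation lies in the animals or the pieces sampled, and homogenising a whole or half kidney will remove the latter.

Run the plasma next, including lyso-Gb3 if you can, as it may show the rebound sooner. Assay liver, spleen and heart too if you kept them. Strong liver clearance would show that the enzyme was delivered and active, while a weak response there would send me to check the dosing solutions' activity and the injections.

For the repeat, use males of one age, matched enzyme activity doses, and vehicle controls at every harvest. Start with about eight per group, adjusted to your observed scatter, at days 3, 7, 14, 28 and 56, with serial plasma samples. If kidney must be the endpoint, give around four weekly doses first, so there is a deeper trough in non-hydroxylated Gb3 to rebound from.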